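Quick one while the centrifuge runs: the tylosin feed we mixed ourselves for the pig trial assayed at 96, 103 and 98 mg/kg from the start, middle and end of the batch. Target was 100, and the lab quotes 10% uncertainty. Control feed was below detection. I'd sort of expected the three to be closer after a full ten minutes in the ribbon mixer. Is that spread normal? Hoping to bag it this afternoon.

Yes, that spread is normal, so go ahead and bag it. Your results average 99 mg/kg with a coefficient of variation of about 3.6%, and all three sit comfortably within the lab's 10% uncertainty. The assay alone could give that scatter in perfectly mixed feed, so more mixing is unlikely to tighten it. There's no steady trend from start to end, and the control is clean.

As you bag, keep a labelled sample of about 500 g of each feed in the freezer, in case you need a repeat assay later.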